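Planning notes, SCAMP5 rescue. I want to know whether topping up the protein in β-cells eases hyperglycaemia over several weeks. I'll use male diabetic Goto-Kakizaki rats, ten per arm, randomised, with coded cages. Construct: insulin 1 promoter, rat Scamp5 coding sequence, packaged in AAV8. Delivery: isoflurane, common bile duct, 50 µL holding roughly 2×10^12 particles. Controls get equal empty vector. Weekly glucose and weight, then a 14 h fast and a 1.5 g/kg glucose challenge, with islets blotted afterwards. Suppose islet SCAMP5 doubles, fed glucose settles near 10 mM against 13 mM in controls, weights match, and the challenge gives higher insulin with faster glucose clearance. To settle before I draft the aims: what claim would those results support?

Let's start with what differs between the arms. Both get anaesthesia, duct infusion and the same capsid load, so surgical stress and pancreatic irritation are shared. Matching weights also make reduced feeding or illness an unlikely source of a 3 mM fall in glucose.

We should ask whether the vector could be acting elsewhere, since AAV8 readily reaches the liver. To explain the result, hepatic SCAMP5 would have to be expressed substantially despite the insulin promoter, and then improve glucose handling. Even then, we would expect better insulin sensitivity to give unchanged or lower insulin. We instead have higher insulin, faster clearance and doubled islet protein, which together point to the β-cell. Fifty microlitres is a small volume for a rat pancreas and coverage could be patchy, but the supposed blot shows that delivery was sufficient.

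Next, could the extra insulin reflect more β-cells, or recovery from glucose toxicity, as well as better exocytosis? Over several weeks either could contribute. Both would still be benefits of the treatment, so they limit only what we say about mechanism.

We can therefore claim that β-cell-directed SCAMP5 overexpression partly relieves hyperglycaemia and improves glucose tolerance in male diabetic Goto-Kakizaki rats over the period studied, with an increased insulin response as the likely cause. We should say partly because 10 mM remains above normal. For the aims, islet perifusion and β-cell mass would address how it works, and a Wistar islet comparison would tell us whether doubling restores a deficit or exceeds normal levels.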